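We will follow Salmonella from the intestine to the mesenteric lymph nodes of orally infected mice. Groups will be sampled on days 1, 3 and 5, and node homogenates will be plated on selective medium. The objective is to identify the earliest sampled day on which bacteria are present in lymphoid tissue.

Culture alone will not date entry. Some Bordetella pertussis strains grow from mouse lung-draining nodes while being seen only at or outside the capsule, and we will check whether that applies to Salmonella here.

At each harvest, matched nodes will be sectioned at several depths and stained for Salmonella, B220 and CD3. Whole-section counts will separate lymphocyte zones, capsular margin and attached tissue. Empty interiors will prompt further sectioning when colonies per node multiplied by the imaged volume fraction is about two or less.

We will date observed entry from the first intact bacteria in lymphocyte zones.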